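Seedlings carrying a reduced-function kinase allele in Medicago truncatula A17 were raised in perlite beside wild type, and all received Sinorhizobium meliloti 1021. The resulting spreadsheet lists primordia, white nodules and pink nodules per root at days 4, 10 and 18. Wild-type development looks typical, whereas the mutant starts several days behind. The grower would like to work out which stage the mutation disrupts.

Each count arises from the plant and its bacterial partner acting together. A suboptimal partner such as 1021 may suffice for normal wild-type timing yet slow a weakened plant. The observed lag, L = mutant onset minus wild-type onset, therefore includes any extra delay from that pairing, and replication cannot separate it out. To do so, run both genotypes with 1021 and highly compatible S. medicae WSM419 in parallel at equal density. Test whether L(1021) minus L(WSM419) differs from zero, and compare later stages likewise. Defects common to both strains belong to the allele under these conditions, while those that shift are strain-dependent.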